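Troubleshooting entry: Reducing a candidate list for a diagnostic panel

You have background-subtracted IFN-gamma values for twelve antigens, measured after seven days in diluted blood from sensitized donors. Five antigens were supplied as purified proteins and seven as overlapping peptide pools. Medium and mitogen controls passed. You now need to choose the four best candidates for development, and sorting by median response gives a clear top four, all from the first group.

Likely problem: The order may reflect antigen format. Peptide pools can yield almost nothing in week-long whole blood, probably because proteases remove them before proliferating T cells have had enough stimulation. A passing mitogen control does not exclude this.

Action: Suspend the selection, and treat the negative pools as unresolved.

1. Obtain the seven peptide candidates as recombinant proteins.
2. Check all twelve for endotoxin, which can inflate responses. Aim below about 0.1 EU/mL, calculated as EU/mg × µg/mL ÷ 1,000.
3. Retest them together at 5 µg/mL in 1:10 blood for seven days, adding a known protein antigen and a similarly produced irrelevant protein.
4. Subtract donor backgrounds, set thresholds from unexposed donors, and then rank.

If proteins are unobtainable, compare all twelve as peptides overnight, which favors circulating effector cells.

Confirmation: Support for this explanation is limited and laboratories disagree. Before reordering, run a known antigen in both formats at both durations, using sensitized and unexposed donors. A peptide response that is present overnight but missing at day seven points to the artifact.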